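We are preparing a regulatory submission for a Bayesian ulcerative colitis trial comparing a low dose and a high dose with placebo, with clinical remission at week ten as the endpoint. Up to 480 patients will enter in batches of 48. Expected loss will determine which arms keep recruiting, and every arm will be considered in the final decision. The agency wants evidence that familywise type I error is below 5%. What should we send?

Most teams would send the single-stage calculation, since the total and final rule are the same. That is insufficient, because simulation shows expected-loss dropping raising familywise error in a design with a control and two experimental arms under just those conditions.

Run your actual dropping procedure on at least 5,000 trials where neither dose helps. Keep your first look if error is below 5%. Otherwise, postpone it in steps of 48 patients, holding 480 fixed, until it passes. Verify power, then submit that schedule with error rates from fresh simulations.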